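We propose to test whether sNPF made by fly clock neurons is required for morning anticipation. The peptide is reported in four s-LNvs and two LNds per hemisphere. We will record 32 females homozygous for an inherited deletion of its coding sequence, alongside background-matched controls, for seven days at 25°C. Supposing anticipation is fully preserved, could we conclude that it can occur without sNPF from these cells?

Review: Negative results invite the question of whether every target was reached, since untouched cells can keep a function going. Cell tools can have large gaps: in freshly injured mouse hearts, an activation reporter overlooks most activated fibroblasts, probably by switching on late. Similarly, one sNPF-GAL4 line detectably labels about zero of these clock neurons per hemisphere in females, and under 0.5 of each type in males.

Such escape, however, requires a tool that must be delivered or switched on in each cell. Your deletion is inherited on both chromosomes, so no neuron retains a copy from which to make the peptide. The conclusion would stand. Run the recordings as proposed, and compare the rise in activity before lights-on between genotypes.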